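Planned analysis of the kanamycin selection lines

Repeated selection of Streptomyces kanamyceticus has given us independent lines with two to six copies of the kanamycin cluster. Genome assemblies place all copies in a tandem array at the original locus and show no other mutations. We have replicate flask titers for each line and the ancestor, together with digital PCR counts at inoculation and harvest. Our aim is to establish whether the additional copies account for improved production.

The natural first analysis is to plot titer against measured copy number, and we will use it. Each independent line will count as one biological replicate, with its flasks averaged. We will include every line, flag arrays that shrank during fermentation, and estimate the trend with its uncertainty, allowing for a plateau. A consistent rise above the ancestor will be read as support for dosage.

This reasoning would fall short had the extra clusters entered a remote attachment site. Number and chromosomal setting would then change together, and moving a single cluster can deliver the whole gain of a two-copy strain, although it can also deliver nothing. One would first delete the native cluster and measure production from a lone copy at that site. Because the evidence is slight and findings vary among laboratories, anyone using that design should check it in their own producer.

Our assemblies put every repeat at the ancestral locus. There is no new site to evaluate, so the analysis will proceed without a relocation strain.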